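Breaking a component can disturb a system more than taking it out, because the broken piece keeps some of its contacts.

Imaging users meet this with cadherin, which joins cells together. An overexpressed version with no adhesive region can arrest migrating neurons, probably by soaking up the normal protein's partners through its tail. Making a passive marker means getting rid of the tail as well.

Biochemists meet it with DTX2, an enzyme that attaches ubiquitin to the protein tankyrase. Point mutations in its recognition domains impair the reaction, so the domains appear indispensable. Cut them out neatly, however, and the reaction proceeds. The mutated domains may misfold or block the rest of the enzyme.

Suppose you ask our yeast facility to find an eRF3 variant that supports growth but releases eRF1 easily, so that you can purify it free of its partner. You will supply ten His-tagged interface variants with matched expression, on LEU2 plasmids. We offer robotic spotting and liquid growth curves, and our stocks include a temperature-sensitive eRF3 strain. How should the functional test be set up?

Choosing that strain would amount to breaking the host's eRF3 and possibly leaving the pieces. Like the cadherin tail, it may retain a partner, in this case eRF1. As with DTX2, you could then infer a requirement that clean removal would disprove. The loosest binders, the very ones you want, would be the likeliest to fail, despite matched expression. False passes are possible too when a protein forms assemblies with itself, apparently because resident subunits support faulty ones.

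Experience varies from lab to lab, so we recommend checking your own constructs. Unlike in the two examples, the thing to remove lies in the host, and your plasmids can stay as they are. Request a deletion strain maintained by eRF3 on a URA3 plasmid. We will introduce each variant, select for loss of that plasmid on 5-FOA, and blot to confirm that untagged eRF3 is absent. We will then compare growth with the temperature-sensitive host at both 30 and 37 °C. Take forward the variants that grow well as the cell's only eRF3.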